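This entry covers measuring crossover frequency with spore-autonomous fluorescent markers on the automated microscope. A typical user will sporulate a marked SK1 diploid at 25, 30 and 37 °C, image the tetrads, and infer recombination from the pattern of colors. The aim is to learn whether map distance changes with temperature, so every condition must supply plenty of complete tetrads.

Produce the asci on acetate plates. Shaken liquid acetate is convenient for loading an imager, but at 37 °C it can leave over nine tenths of SK1 cells unsporulated, while most sporulate on plates. The format itself is probably responsible, although preparation also differs between the procedures, so follow every step.

1. Pour three plates per strain and temperature, using 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Include 25 and 30 °C, so that a change of method cannot pass for an effect of heat.
2. Grow one 5 mL YPD culture overnight at 30 °C for each three plates. This replaces the acetate pregrowth used for liquid sporulation.
3. Centrifuge for two minutes at 2000 rpm and resuspend in 450 µL of sterile water, which removes spent medium and concentrates the cells.
4. Spread 150 µL on each plate, so that replicates start alike.
5. Hold the plates at their test temperatures for ten days. A fixed period keeps the conditions comparable.
6. Within three further days, scrape a quarter of each lawn into 1 mL of water and count at least 200 cells twice. Calculate asci / (asci + unsporulated cells), because software that selects tetrads will not tell you how many cells failed.
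7. Tally four-spored asci separately. Efficiency includes asci with one or two spores, which can be common and cannot be used for tetrad mapping.
8. Dissect about 24 tetrads per condition. Fluorescence does not establish viability, which heat lowers in some strains. This check excludes incomplete asci.
9. Image the same suspensions, so that crossover and efficiency figures describe the same material.

Keep 37 °C in the design, and calculate all map distances from plate-grown tetrads.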